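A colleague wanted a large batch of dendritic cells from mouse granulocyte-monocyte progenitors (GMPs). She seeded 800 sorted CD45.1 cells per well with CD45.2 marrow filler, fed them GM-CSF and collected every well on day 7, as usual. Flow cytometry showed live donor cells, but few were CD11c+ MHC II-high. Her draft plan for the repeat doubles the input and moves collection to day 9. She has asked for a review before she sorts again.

Day 9 is still too early. The one-week schedule suits monocyte-dendritic cell progenitors, whereas GMP-derived dendritic cells (DCs) peak after the second week and are mostly CD32b-positive. Her culture may have been perfectly healthy, and doubling the input will not shorten the wait. She should plan 21 days, replace half the GM-CSF medium every three to four days and provisionally harvest on days 16–21. Because this timing rests on one laboratory's work, she should count donor DCs per well on days 7, 14, 17 and 21 to locate her own peak.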